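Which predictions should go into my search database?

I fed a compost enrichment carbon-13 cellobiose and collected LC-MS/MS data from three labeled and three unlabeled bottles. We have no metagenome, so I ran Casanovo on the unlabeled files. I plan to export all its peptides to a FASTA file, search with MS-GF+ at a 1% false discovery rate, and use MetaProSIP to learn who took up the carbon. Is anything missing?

Best answer: Keep only predictions scoring above 0.99, and do so before you search.

The full export will be mostly wrong sequences, including some that have the mass of a real peptide but differ in a few residues. These were fitted to your own spectra, so they can beat both the true peptide and the decoys. Your false discovery filter passes them, and the label goes to the wrong organism or to none. Deleting such a hit later does not bring back the match it displaced.

Pool the retained predictions across runs, search with cleavage disabled at a 1% false discovery rate, and then quantify incorporation. You will sacrifice some real sequences, but removing their rivals can win back more labeled peptides than you lose.

Support for 0.99 comes from defined or enriched communities analyzed with Casanovo 3.5 and MS-GF+, so check it on your bottles. Run fresh searches at several cutoffs and choose the one with the most labeled peptides that appear in at least two samples and match proteins from plausible compost organisms.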